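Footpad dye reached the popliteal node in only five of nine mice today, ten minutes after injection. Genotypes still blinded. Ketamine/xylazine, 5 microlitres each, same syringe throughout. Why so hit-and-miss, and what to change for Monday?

The likeliest cause is injection placement. Dye in the dermis enters lymphatics quickly, whereas a deeper injection drains slowly, and a little backflow loses much of 5 microlitres. Use a fresh 30 to 33 gauge needle on a Hamilton syringe, insert it shallowly with the bevel up at the same site, look for a bleb, and wait ten seconds before withdrawing.

Next come temperature and anaesthesia. Ketamine/xylazine cools mice, stops limb movement and can depress lymphatic pumping, so ten minutes is marginal. Dose by weight, keep the body and feet warm on a 37°C pad, and inject at a fixed interval after induction. Flex each ankle gently the same number of times, say 20, unless intrinsic pumping is your question, and read at 20 minutes.

The split could also be your phenotype. Stay blinded, record which injections were technically doubtful, and then have a colleague check whether the failures follow genotype. Failures among controls point to technique.

Before Monday, try the revised method on two or three spare wild types, where nearly every node should fill. In any negative leg, open the skin: a deep pool with empty collectors suggests placement or poor uptake, while dye partway up suggests slow transport. If results remain variable, inject both feet and quantify fluorescent dextran in the nodes, averaging per mouse.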